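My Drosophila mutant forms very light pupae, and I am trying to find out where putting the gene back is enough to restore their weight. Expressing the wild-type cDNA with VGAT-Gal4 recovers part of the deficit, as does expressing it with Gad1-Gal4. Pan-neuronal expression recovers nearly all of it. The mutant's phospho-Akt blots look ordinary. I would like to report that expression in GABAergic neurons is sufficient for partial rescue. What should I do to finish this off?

Your two rescues may come from different neurons. Pupal weight reflects larval growth, and in larvae the widely used versions of these drivers have distinct patterns that are only partly GABA-positive. VGAT-Gal4 also supplies your cDNA to the growth-controlling insulin-producing cells (IPCs), whereas Gad1-Gal4 does not. Your blots cannot dismiss IPCs, whose influence on size seems partly independent of insulin.

1. Check your own lines with a reporter and Ilp2 and GABA antibodies when mutant larvae first fall behind.
2. Express the cDNA with Ilp2-Gal4 in the mutant.
3. Add Ilp2-LexA and LexAop-Gal80 to the VGAT-Gal4 rescue, and verify that IPCs no longer express the protein. Weigh sexed pupae alongside matched controls and unsubtracted rescues. Losing the rescue implicates IPCs, weakening it suggests several sites, and retaining it shows that other cells suffice.
4. If Ilp2-Gal4 rescues partly, combine it with Gad1-Gal4. Recovery approaching the pan-neuronal level supports additive contributions.

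This adapts a knockdown strategy to rescue, so the protein check matters. For now, claim sufficiency for partial rescue in "Gad1-Gal4-expressing cells".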